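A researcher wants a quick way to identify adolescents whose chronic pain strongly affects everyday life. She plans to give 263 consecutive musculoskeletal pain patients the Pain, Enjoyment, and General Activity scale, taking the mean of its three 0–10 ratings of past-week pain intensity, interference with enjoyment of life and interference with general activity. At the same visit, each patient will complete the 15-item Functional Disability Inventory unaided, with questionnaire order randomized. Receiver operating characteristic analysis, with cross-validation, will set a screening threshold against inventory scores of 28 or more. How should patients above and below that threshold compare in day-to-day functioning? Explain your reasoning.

Two of the scale's three items ask directly about interference with life, and the third, pain intensity, usually rises with disability. The inventory measures a closely related outcome: difficulty with activities such as walking, chores and attending school. Scores should therefore correlate positively, and a threshold chosen to detect inventory scores of at least 28 out of 60 should select patients with substantial limitations.

Both measures are self-reported at one visit, so mood or response style could strengthen their agreement somewhat. That is unlikely to create the whole difference, since the inventory asks about concrete activities that pain really does restrict. Consecutive recruitment limits selection bias, randomized order balances priming, and cross-validation checks for an overfitted threshold.

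Patients above the threshold should thus have clearly worse day-to-day functioning on average, with higher inventory scores and more difficulty with physical, school, home and social activities. Those below it should generally function better, although some overlap will remain, especially near the cutoff.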